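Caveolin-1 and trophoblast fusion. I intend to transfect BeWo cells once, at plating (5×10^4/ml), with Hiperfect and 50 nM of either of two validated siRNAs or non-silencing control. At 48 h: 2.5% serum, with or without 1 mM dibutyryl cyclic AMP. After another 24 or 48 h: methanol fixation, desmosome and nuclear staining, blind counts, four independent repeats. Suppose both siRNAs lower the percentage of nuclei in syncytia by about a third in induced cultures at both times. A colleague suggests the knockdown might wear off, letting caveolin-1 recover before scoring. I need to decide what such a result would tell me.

Your colleague's concern is reasonable in principle, because division dilutes siRNA and you score 72 and 96 hours after transfection. However, knockdown commonly lasts that long, and low serum and cyclic AMP should slow division. Caveolin-1 would also have to recover early enough to restore fusion. That would shrink the difference from control, so it could make you underestimate the effect but would not create it. A similar reduction at both times gives no sign of catching up.

The treatments do have other actions. Hiperfect perturbs membranes, dibutyryl cyclic AMP can release butyrate, and serum reduction changes growth, but the induced non-silencing control receives all of these. An siRNA could also lower fusion by reducing cell numbers and therefore contacts. That would require appreciably sparser cultures with both sequences, which nothing here suggests and your nuclear counts would reveal. Two independent sequences also make a shared off-target effect unlikely.

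The readout deserves a thought because caveolin-1 can associate with junctional proteins, and you infer fusion from missing desmosomal borders. Methanol extracts lipids but preserves desmosomal staining well, and it is applied equally throughout. If knockdown weakened the borders, unfused cells would look fused, which is opposite to your result. Producing a false one-third decrease would require substantial differences in border visibility, which should also be evident in uninduced cultures.

I would take the result as good evidence that caveolin-1 contributes to efficient cyclic AMP-induced fusion in BeWo cells. Report a reduction of about a third relative to induced non-silencing controls, with the uninduced values alongside. A parallel blot at 72 and 96 hours would document the remaining knockdown, but the conclusion does not depend on it. The experiment does not distinguish an effect on differentiation from one on membrane merger, and partial knockdown may understate the protein's full contribution.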